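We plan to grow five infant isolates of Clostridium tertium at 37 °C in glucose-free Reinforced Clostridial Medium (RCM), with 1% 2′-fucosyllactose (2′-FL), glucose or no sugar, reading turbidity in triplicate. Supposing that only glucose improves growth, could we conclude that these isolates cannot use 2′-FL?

You would be inferring inability from behaviour in a single setting. An organism can possess an ability without displaying it, and replicates all share whatever conceals it. Your setting is RCM, so any such error would turn users into apparent non-users. Glucose offers no protection, since oligosaccharides need additional enzymes or transporters.

For unknown reasons, C. perfringens can look negative on 2′-FL in RCM yet consume it in yeast-Casitone medium. For your species that is only grounds for suspicion, but I would call the result "undetermined".

Look for an intact GH95 fucosidase gene, then for both a secretion signal and a fucosyllactose transporter. The gene implicates the medium mainly when either accompanies it. Before recording a negative, run both media for 48 hours, each with its own controls, and check residual sugar by thin-layer chromatography. Loss of 2′-FL with extra growth or fermentation in either medium makes an isolate a user.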